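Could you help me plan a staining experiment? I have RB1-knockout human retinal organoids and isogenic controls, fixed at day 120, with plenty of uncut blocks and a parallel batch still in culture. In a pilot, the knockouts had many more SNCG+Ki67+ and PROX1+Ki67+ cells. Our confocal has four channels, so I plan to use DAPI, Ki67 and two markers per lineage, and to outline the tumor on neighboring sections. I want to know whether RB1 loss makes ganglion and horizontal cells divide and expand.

A quick count could report expanding, dividing neurons when their share is actually falling. Proliferating cone precursors in RB1-null organoids also stain for SNCG and PROX1. A second lineage marker may label them too, and a neighboring section cannot identify individual cells. The essential change is to read a cone marker in every cell you count.

1. Stain each counting section with DAPI, Ki67, one lineage marker and one cone-lineage marker. Use SNCG or RBPMS for ganglion cells, and PROX1 or LHX1 for horizontal cells.

2. Test RXRγ as the cone marker in your controls, since it labels some normal ganglion cells. If it excludes control neurons, try CRX or OTX2 and confirm that it labels your tumor cells.

3. Score through z-stacks, assigning cytoplasmic signal to its own nucleus. Lineage-positive, cone-negative cells are candidate neurons. Tally double-positive cells separately as cone-like, and score Ki67 in both classes.

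4. For each antibody and genotype, calculate contamination as double-positive cells divided by all lineage-positive cells. Prefer antibodies with low values.

5. Calculate the cycling fraction as Ki67-positive candidates divided by all candidates. Report numbers per organoid too, because tumor growth dilutes percentages.

6. Record position. Normal ganglion cells lie mostly basally, so SNCG in the apical photoreceptor layer is a warning.

7. Check remaining cycling candidates with a further panel containing VSX2, because dividing progenitors also accumulate and can express PROX1.

8. If possible, run single-cell RNA sequencing on your live batch, removing doublets and annotating clusters from many genes. If it disagrees with the staining, look for your markers in the proliferating cone cluster.

This scheme has not been benchmarked, so measure the overlap in your own material. If you find fewer neurons, either blocked differentiation or earlier death could explain it.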